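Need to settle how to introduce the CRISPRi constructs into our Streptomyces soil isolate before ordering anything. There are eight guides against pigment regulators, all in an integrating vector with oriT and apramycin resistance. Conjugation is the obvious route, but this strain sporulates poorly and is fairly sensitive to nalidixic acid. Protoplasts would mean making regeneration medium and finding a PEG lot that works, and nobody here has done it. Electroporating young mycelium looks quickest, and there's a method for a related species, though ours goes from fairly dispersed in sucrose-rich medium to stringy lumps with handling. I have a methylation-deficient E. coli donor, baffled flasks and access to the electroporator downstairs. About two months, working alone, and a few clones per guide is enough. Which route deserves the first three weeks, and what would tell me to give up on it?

I'd give the three weeks to conjugation using mycelial fragments. It needs no spores, nalidixic acid is replaceable, and a few integrants per guide requires only modest efficiency. The lumping would make electroporation hard to reproduce.

- In week one, check apramycin sensitivity and confirm that the donor carries transfer functions, such as pUZ8002. Test fosfomycin, aztreonam or polymyxin B for a dose that stops the donor and spares the isolate. A DAP-auxotrophic donor is another option, provided its methylation is tolerated.
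- Pilot with empty vector and one guide. Grow mycelium for 24 to 48 hours in the sucrose-rich medium in baffled flasks, wash it and fragment it gently in a glass homogeniser. Grow the donor to OD600 0.4 to 0.6 and wash twice to remove antibiotics.
- Mix about 10⁸ donor cells with three tenfold dilutions of mycelium, skipping the spore heat shock. Plate on well-dried MS agar and ISP4, each with 10 to 20 mM MgCl₂.
- After 16 to 20 hours at 30 °C, overlay with the counterselection and apramycin, typically 50 µg/mL final. Allow seven to ten days, and start a second round without waiting.
- Include a no-donor control, a recipient viability plate and, if available, S. lividans or S. coelicolor. Restreak candidates until donor-free and confirm integration by PCR.

I'd give up after two rounds with no verified empty-vector integrants, provided the recipient survived and the control strain worked. Donor overgrowth or dead mycelium means the conditions need fixing. If a vector lacking dCas9 works but the CRISPRi vector doesn't, suspect toxicity and use a weaker or inducible promoter.

The fallback is two weeks of electroporating young, dispersed mycelium with unmethylated DNA, leaving protoplasts for last. If the related species' method uses ice-cold washes, wash half the culture at room temperature and compare lumping and yield. Cold worsens clumping in some actinomycetes, though this may not hold for Streptomyces mycelium.

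A poor attachment site would defeat all three routes, so check any genome sequence for attB and include a vector with a different integrase in the pilot. Freeze aliquots of fragmented mycelium in 20% glycerol to keep the conjugation inoculum consistent.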